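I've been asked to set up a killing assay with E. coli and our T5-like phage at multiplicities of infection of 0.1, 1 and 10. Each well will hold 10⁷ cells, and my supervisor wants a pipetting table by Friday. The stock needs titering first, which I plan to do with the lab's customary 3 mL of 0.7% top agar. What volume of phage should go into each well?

Titer the stock in 0.3% agar alongside the customary overlay before filling in the table. The volume per well is multiplicity × 10⁷ / titer, so any undercount becomes an overdose. In 10 mL layers, this type of phage reads two to four times lower in conventional agar than in 0.3%. If that carries over to our 3 mL layers, my intended multiplicity of 1 would really be 2 to 4.

I'll spread one dilution series across triplicate plates of 0.7%, 0.3% and 0.2% agar, plus 0.3% agarose, with identical cells, volumes and incubation. The 0.2% plates will need longer to firm up. I don't expect agarose to win, since in thick, soft layers it loses about a third of the count and at least half the plaque width.

If 0.7% keeps pace with the soft overlays and is easy to read, I'll calculate from it. If another recipe clearly outcounts 0.3% agar, I'll take that titer. Otherwise, all three doses get calculated from the 0.3% agar plates.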